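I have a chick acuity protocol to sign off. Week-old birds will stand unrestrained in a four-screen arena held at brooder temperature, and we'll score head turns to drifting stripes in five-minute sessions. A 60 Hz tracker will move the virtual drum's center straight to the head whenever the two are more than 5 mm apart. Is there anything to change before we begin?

Chilling would be anyone's first concern with young chicks, but the arena is as warm as their brooder. I keep returning instead to the way the apparatus answers a movement with a sudden, visible change.

A subject that is alarmed by such an answer will move again and be answered again. Even with flawless measurement, the pair may never come to rest.

Our 5 mm rule hides small jitters but delivers larger displacements as jumps, each of which broadens the stripes on one side. Mice can get caught in cycles of jerking and recentering, probably because that broadening suggests something rushing at them. I don't know that chicks will, although they do respond to looming. If they do, they'll follow the stripes less, and we might label a visible grating as beyond their limit.

I won't sign yet. I'll replace the dead zone with a purposely slow glide, averaging head position over 40 frames, or roughly 0.7 seconds. Stripe drift and the angles we score will skip this averaging. That duration is only a working value from mice, so the birds must decide the final one, and a model on a stick can't stand in for them.

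I'll record head and drum positions from a few live chicks and look for lurches that both follow a drum shift and cause another. If they appear, I'll lengthen the window stepwise until they're gone, and write that duration into the protocol for every group.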